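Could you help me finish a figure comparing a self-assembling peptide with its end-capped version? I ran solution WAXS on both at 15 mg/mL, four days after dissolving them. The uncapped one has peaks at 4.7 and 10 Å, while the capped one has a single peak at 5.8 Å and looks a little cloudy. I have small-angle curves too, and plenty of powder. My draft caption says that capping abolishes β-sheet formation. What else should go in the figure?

Add an infrared panel before committing to that caption. Fibrils made of β-sheets can lack the 4.7–4.8 Å reflection, possibly because an oblique lattice suppresses it while leaving neighboring strands just as close. Your 5.8 Å peak could come from sheet stacking, which can fall below the customary 8–12 Å.

First, exchange out any trifluoroacetate and record amide I spectra in D₂O at 15 mg/mL on day four, with the acidity and counterion used for scattering. A strong, narrow band around 1620 cm⁻¹ supports β-sheets, even alongside a disordered component around 1650 cm⁻¹.

Second, look for fibrils by cryo-electron microscopy.

Third, fit your small-angle curves with elliptical cylinders and compare the areas, πab, where a and b are the semiaxes. A thicker cross-section or bundling would support altered packing.

If the band and fibrils are both there, write that capping changes how the β-sheets pack. Offer stacking only as a possibility, since few peptide families support it and testing it takes aligned samples. Without the band, explore other conformations.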